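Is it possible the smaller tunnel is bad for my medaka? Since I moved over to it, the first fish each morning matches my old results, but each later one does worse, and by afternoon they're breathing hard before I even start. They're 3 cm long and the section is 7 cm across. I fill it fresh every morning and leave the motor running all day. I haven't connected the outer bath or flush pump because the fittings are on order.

The tunnel size is fine for a 3 cm medaka. Most likely the water is warming through the day, because the motor adds heat and there's no outer bath to remove it. That would explain why the first fish, in fresh water, behaves normally while later ones breathe hard before swimming.

Falling oxygen is the next suspect, and you may well have both. Without a flush, each fish inherits what the last one left, and warmer water raises its demand. Carbon dioxide and ammonia also accumulate, though they're probably minor with fish this small.

Pause the trials and check with a day's run without fish. Fill as usual, leave the motor at a typical test speed and record temperature hourly. A rise of more than a degree or so needs fixing. If you still have water in the tunnel from an afternoon run, measure its oxygen before opening it. Below about 80% saturation, depletion is contributing too.

You needn't wait for the fittings. Replace the water before every fish from a large aerated reservoir at holding temperature, and switch the motor off between trials. If the design allows, stand the chamber in a tub of temperature controlled water, keeping the motor and electrics dry. An aquarium pump with temporary silicone tubing makes a serviceable flush. Aim to stay within 0.5 °C of your target and above 90% saturation, checking at the start and end of each run. If you can't hold that, go back to the old tunnel until the parts arrive.

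Once it's stable, an afternoon fish should match a morning one. If it doesn't, look at where the fish wait, since a small unaerated container can develop the same problems.

Keep the data from each day's first fish, provided temperature holds over one trial's length in your check. Repeat the later runs after those fish have had about a week to recover.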